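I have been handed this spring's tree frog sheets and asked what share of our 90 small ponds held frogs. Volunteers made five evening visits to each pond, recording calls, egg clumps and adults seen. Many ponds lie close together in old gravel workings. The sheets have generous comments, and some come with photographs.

Hearing a frog feels conclusive, but sound carries between ponds, so accepting everything would probably overstate occupancy. I need to judge records individually. A call traced to an identified male in the pond is unambiguous, while an untraced call is ambiguous. Eggs can fall either way too, depending on whether a photograph settles the species.

I will fit an occupancy model giving each sign two probabilities, one for being recorded at occupied ponds and another at empty ones. For unambiguous records I will fix the second at zero. Those ponds become known positives, which makes both rates estimable.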